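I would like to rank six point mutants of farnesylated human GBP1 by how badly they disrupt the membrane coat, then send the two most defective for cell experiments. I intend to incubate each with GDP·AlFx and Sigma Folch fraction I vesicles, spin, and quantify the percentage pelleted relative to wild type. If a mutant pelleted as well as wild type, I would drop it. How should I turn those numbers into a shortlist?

A GBP1 pellet contains free polymers as well as membrane-bound protein. Beside Folch, wild type mostly makes the free kind, so your ranking could reflect polymerization and discard a mutant that cannot coat.

Move the screen to Avanti porcine brain polar lipid, which wild type coats. Not every lab gets the same lipid preference, so include wild type on your own batch as the reference.

For each protein, prepare 10 µM in magnesium-containing buffer, with and without 0.5 mg/ml of 100 nm liposomes. Activate for 10–15 minutes at room temperature using 200 µM GDP, 300 µM AlCl3 and 10 mM NaF. Dilute tenfold and take negative-stain electron micrographs. Score the proportion of vesicles bearing a roughly 30 nm fringe, recording loose 60 nm discs and stacks separately.

Should wild type fail to coat, try fresh lipid if its liposome-free sample contains polymers, and check farnesylation and activation otherwise. Once it coats, rank the mutants by the proportion of fringed vesicles and take the lowest two into cells.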